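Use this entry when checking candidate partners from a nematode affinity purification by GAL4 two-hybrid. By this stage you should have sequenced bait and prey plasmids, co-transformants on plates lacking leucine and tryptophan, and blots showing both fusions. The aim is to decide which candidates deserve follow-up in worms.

1. Patch 50–100 colonies per candidate onto reporter and plasmid-selection plates. Real partners may respond in only 5–20% of colonies, so a handful can easily miss them.
2. Give every colony its own square, because pools disguise rare responders as poor growth.
3. Treat both empty-vector controls identically to establish background.
4. Record the fraction of viable colonies that grow blue. How commonly fractions run low is unknown, so measure yours.
5. Retransform and keep candidates that again exceed background. Requiring uniform growth would discard real partners.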